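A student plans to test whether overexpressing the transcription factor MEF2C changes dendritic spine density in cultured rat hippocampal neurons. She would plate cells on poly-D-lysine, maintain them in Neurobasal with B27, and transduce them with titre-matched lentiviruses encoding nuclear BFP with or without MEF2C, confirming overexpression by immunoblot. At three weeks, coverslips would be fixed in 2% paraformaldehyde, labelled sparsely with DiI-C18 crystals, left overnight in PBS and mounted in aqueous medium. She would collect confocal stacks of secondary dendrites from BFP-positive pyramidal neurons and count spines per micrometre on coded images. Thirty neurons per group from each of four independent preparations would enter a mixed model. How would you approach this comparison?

The main question is whether labelling or cell selection could create a spine difference unrelated to MEF2C. DiI spreads through membranes, so detergents, solvents or heavy fixation can produce patchy labelling and hide thin spines. Here, mild paraformaldehyde fixation, overnight diffusion in PBS and aqueous mounting suit the dye. BFP is read by its own fluorescence, which normally survives this fixation, so identifying transduced neurons requires no permeabilisation. Its nuclear location and well-separated spectrum also keep it out of the spine measurement.

An immunoblot could confirm overexpression across the culture while some imaged neurons express little additional MEF2C. However, BFP and MEF2C are delivered by the same virus, and only BFP-positive cells are scored. Remaining variation in expression would tend to weaken an effect rather than invent one. The titre-matched BFP virus reasonably accounts for transduction and reporter burden. Because DiI supplies the outline independently of the virus, weaker reporter expression from the larger construct would not make spines harder to see.

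MEF2C might also alter dendritic growth, survival or network activity, and thereby affect spines indirectly. That would matter for a claim about a direct, cell-autonomous mechanism or about functional synapses, but the stated question is whether overexpression changes spine density. Three-week cultures in Neurobasal with B27 should have plentiful spines, and restricting counts to secondary dendrites of pyramidal neurons limits anatomical variation. Confocal imaging will miss some very small or axially oriented spines, an ordinary limit of this measurement that applies to both groups. The mixed model can account for neurons sharing a preparation.

None of these risks appears strong enough to warrant altering the design, so I would go ahead as planned. I am reasonably confident it will give an interpretable comparison of spine density between MEF2C-overexpressing and control neurons under these culture conditions.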